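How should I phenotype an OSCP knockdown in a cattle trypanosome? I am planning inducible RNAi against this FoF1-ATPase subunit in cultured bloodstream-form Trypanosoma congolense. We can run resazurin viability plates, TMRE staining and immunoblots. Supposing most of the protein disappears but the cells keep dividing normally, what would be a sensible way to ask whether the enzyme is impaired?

Most people would try TMRE and then an oligomycin dose response. In bloodstream-form T. brucei, however, losing over 90% of OSCP can leave staining unchanged and only halve the oligomycin IC50. The IC50 of carboxyatractyloside, which blocks the mitochondrial ADP/ATP carrier, falls tenfold or more.

Will your species behave the same way? My guess is that it will, provided it also keeps its membrane potential by hydrolyzing imported ATP, but check with both drugs. Induce for about four days, titrate each drug on induced and uninduced cells, and divide the uninduced IC50 by the induced one. Parental cells with and without tetracycline give you the background scatter.

Include a roughly 50% carrier knockdown as well. The carrier drops by about half in the T. brucei knockdowns, and either that or the missing ATPase could account for the larger shift. A drug that responds strongly to carrier loss alone cannot identify ATPase loss by itself.

Adopt carboxyatractyloside if it separates your cultures better, and claim ATPase loss only when blue native blots show fewer complexes.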